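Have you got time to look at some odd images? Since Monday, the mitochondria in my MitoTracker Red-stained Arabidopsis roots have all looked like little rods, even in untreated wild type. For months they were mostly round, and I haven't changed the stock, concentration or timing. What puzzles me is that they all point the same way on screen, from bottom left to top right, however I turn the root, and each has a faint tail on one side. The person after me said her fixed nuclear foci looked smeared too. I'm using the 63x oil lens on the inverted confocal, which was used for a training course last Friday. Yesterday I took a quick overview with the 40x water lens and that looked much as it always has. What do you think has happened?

I think something happened to the 63x lens or its light path during the course. A smear that keeps its screen direction, affects fixed samples and disappears at 40x is optical, so your mitochondria are probably fine.

Check these in order, reimaging after each:

1. Look for a DIC prism left in behind the 63x, and remove it. It can stretch or double spots diagonally, which fits your rods, and takes seconds to check.

2. Clean the front lens with lens tissue and the approved solvent, then apply fresh, correct oil. Bubbles, residue or mixed oils can produce tails. Check that the slide and stage insert sit flat, and that any correction collar is set correctly.

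3. Ask the facility manager to check the objective's seating, spring-loaded nose and front element. A one-sided tail that survives cleaning suggests coma from a knock or oil inside the lens, which needs professional repair.

The quickest confirmation is a stack of 100 to 200 nm beads, or your colleague's foci. If the tail follows the objective to another compatible microscope, the lens is at fault.

Tell the manager today, and avoid measuring any 63x images taken since Friday. Meanwhile, the 40x water lens suits live roots well, provided you image controls and treatments with it alike.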